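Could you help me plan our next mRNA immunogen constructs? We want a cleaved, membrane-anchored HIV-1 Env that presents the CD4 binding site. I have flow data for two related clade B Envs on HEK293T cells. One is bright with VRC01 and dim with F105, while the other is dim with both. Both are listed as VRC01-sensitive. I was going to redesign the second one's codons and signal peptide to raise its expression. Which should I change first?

Neither may need changing. VRC01 can neutralize an Env that it hardly stains, so your dim construct could already be well expressed and cleaved.

1. Settle expression first, using 2G12 and PGT121. Good staining with either removes the reason for your redesign.
2. Run dilution series of PGT151, PGT145 and the non-neutralizers F105, b6 and 39F. Calculate (antibody − mock)/(marker − mock), using the same expression marker for known cleaved and uncleaved controls.
3. Continue if PGT151 is strong and the non-neutralizers are weak. Abandon the construct if they are strong. If both are weak, the next step must decide.
4. Check that a cleavage-defective version gains non-neutralizing binding at unchanged expression. Then pull down plasma membrane Env with a cleavage-independent antibody and look for gp120 with little gp160, beside an uncleaved control.
5. If it is cleaved and carries the 197 glycan, try changing that asparagine to aspartate in your immunogen. This can restore VRC01 staining. Verify that quaternary antibodies still bind and 17b stays low.

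Support for that substitution is narrow, and better staining does not establish better immunization.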